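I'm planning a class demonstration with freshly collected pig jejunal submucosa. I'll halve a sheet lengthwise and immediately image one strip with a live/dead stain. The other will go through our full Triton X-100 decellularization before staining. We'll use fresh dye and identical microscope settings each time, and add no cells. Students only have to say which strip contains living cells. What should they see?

People usually worry that the untreated control will die while waiting, but you are imaging yours straight away.

Your treatments do fall on different parts of the specimen, which can let a local difference pose as a treatment effect. To change a conclusion, though, that difference must be able to rival the one being tested. It can when detergents are ranked by the survival of seeded endothelium. A lengthwise cut may separate the smooth and wrinkled regions of this tissue, and the smooth region's advantage is large enough to flip that ranking.

Your strips may well differ too, since wrinkled tissue is thicker and starts with more cells. But both regions contain living cells when fresh, and full detergent treatment destroys cell membranes in either. No starting difference can reverse a comparison between some and none. Expect live cells in the fresh strip and essentially none in the treated one, and cut the sheet lengthwise as planned.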